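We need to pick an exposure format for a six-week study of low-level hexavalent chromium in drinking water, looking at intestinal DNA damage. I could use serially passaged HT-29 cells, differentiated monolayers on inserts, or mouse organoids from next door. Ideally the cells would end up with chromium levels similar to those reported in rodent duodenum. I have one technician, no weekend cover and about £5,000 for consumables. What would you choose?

I would choose differentiated Caco-2 monolayers on inserts. They divide little, so chromium can accumulate, you can dose the luminal side, and they tolerate Monday, Wednesday and Friday feeding. Passaged HT-29 cells dilute their chromium with every division, and six weeks may select for cells that take up less. Organoids would strain your budget and staffing, and their lumen faces inwards.

Seed 12-well, 0.4 µm polyester inserts at about 100,000 cells per cm² and allow 21 days to differentiate. First run a two-week pilot at 0, 0.1, 0.3, 1, 3 and 10 µM chromate, measuring washed cells by ICP-MS against cell-free insert blanks. Choose doses by cellular burden, because matching the rodents' water concentration won't match their tissue levels. For comparison, 1 µg chromium per gram of wet tissue is roughly 20 µM. Dose apically in fresh serum-free, ascorbate-free medium, with complete medium below, and check how much Cr(VI) survives a weekend.

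For the main study, run a control and three doses, harvesting at weeks one, three and six, always at the same interval after dosing. Three independent seedings with triplicate inserts need 108 inserts, so buy about 170 to cover the pilot and positive controls. Allow roughly £1,200 for inserts, £800 for media, £1,200 for ICP-MS and £1,000 for gamma-H2AX staining and comet assays, leaving £800 spare. Cultured cells contain very little ascorbate, which changes how chromium damages DNA, so consider supplying ascorbate 2-phosphate basolaterally from the pilot onwards.

The main risk is deterioration by nine weeks of culture. Track electrical resistance weekly and keep some pilot inserts for the full period. If they fail, shorten exposure to three or four weeks.

These monolayers model villus cells, where most duodenal chromium is found. If your real question is stem cell damage, use a short duodenal organoid experiment with your neighbours. HT-29 becomes the better choice if you need an inexpensive micronucleus or mutation assay, since both require dividing cells. In that case, measure chromium weekly during the pilot and choose doses from the plateau. In passaged A549 lung cells it can settle well below the one-day value despite redosing, though HT-29 may differ.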